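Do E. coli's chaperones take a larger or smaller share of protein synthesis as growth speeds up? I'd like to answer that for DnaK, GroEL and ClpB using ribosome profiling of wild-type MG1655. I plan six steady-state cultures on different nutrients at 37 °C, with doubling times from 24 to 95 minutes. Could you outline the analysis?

Build it around a comparison with other laboratories' data. Even a tidy fit to your six cultures could point the opposite way from someone else's. Expect roughly a third to a half of genes, counting nearly flat ones, to lack a common sign across datasets.

Collect wild-type, steady-state profiling or proteomics sets with growth ranges of twofold or more, taking in many conditions. Put them on one annotation as copy fractions. Fit ln(fraction) against growth rate in each set alone, and tabulate each chaperone's slope k and standard error SE.

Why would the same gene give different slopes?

That is still an open question. Measurement error could be responsible, or the gene may truly respond differently in different growth environments. The disagreement itself is established, and you need the comparison under either explanation.

Look across your table at signs and spread. If a chaperone's slopes conflict, show them all, and describe Σ(k/SE²)/Σ(1/SE²), should you quote it, as those datasets' weighted average. A trend unique to your cultures remains unconfirmed even for your nutrients. Claim a general direction only for chaperones whose slopes agree.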